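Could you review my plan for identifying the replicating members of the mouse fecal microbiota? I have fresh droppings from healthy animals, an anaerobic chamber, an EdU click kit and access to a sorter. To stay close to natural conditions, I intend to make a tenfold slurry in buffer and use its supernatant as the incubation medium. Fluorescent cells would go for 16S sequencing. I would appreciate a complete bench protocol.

Your supernatant needs broth added. Alone at that dilution, it yields virtually no EdU-positive cells in three hours. The likely, though unproven, reason is that it cannot support replication. Equal parts supernatant and BHI retain some fecal environment while labeling comparably to pure broth.

Keep everything anaerobic until fixation.

1. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Spin out debris at 700 × g for one minute. Transfer the upper suspension and pellet its bacteria at 6,000 × g for three minutes, keeping the supernatant.
3. **Combine that supernatant 1:1 with autoclaved, reduced BHI containing hemin.**
4. Wash the cells, resuspend them in reduced PBS, and dilute them 1:10 into the mixture. Also prepare a no-EdU tube and a pure-broth tube.
5. Incubate with 20 µM EdU for three hours at 37°C. A shorter pulse weakens the signal, and more EdU adds little.
6. Fix all tubes in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green.
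7. Divide positive events by all DNA-stained cells, then subtract the same fraction from the clicked no-EdU tube. If only the pure-broth tube labels, suspect your medium.
8. Book the sorter using this measured value, which varies among cohorts: time = target cells / (labeled fraction × event rate × recovery).
9. Sequence the starting community, whole incubated community, positive fraction and sheath fluid. Assess enrichment against the incubated community, because handling and incubation shift composition and lose rare taxa.

Support for the ratio comes from healthy mice in a single laboratory. If it underperforms, try 0, 25, 50, 75 and 100% broth and keep the least that approaches pure broth.

Report your findings as replication potential in this medium, which favors abundant, fast-growing organisms and may differ from replication in the animal. Some Bacteroides and Akkermansia isolates grow without labeling, so verify that important taxa can label before reading anything into their absence.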